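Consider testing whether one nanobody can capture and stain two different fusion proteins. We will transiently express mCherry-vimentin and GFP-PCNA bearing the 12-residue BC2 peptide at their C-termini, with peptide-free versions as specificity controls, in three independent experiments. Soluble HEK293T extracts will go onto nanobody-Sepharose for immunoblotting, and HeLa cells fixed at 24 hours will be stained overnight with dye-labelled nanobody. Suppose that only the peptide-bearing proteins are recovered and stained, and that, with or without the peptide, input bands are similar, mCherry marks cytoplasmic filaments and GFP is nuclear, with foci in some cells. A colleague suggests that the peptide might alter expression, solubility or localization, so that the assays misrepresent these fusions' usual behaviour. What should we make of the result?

The colleague's concern is reasonable in principle, since even a short peptide can affect degradation or obstruct an interaction surface. Here, however, each fusion is compared with the same protein lacking the peptide. Similar input bands show that similar amounts reach the soluble extract, while mCherry and GFP report localization independently of the nanobody. Filaments for vimentin, and nuclear PCNA with foci in some cells as expected during S phase, appear with or without the tag. For altered behaviour to explain the all-or-none capture and staining, the controls would have to be nearly absent or inaccessible. The observations give no sign of that, and subtler changes in turnover or assembly would not affect the conclusion.

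Extraction is one place where an error might fail to cancel. Much vimentin is insoluble, so equal soluble inputs could conceal different total amounts. But the beads encounter only the soluble pool, which is the pool shown to be matched, and both versions form filaments in HeLa cells. Incomplete extraction therefore cannot account for selective recovery.

Another possibility is that the nanobody recognizes something besides the added peptide. The BC2 sequence derives from beta-catenin, so the endogenous protein could contribute background. It is present in both sets of cells, though, and any substantial staining from it would appear in the peptide-free controls. Binding to mCherry, GFP or their fusion partners would likewise show up there.

The result supports the straightforward reading: one nanobody specifically captures and stains both fusions through their C-terminal BC2 peptide, in cytoplasmic and nuclear settings. The tag causes no evident change in soluble abundance or localization under these conditions, so the suggested artefact is not supported. Whether these overexpressed fusions reproduce every function of native vimentin and PCNA is a separate question that this conclusion does not depend on.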